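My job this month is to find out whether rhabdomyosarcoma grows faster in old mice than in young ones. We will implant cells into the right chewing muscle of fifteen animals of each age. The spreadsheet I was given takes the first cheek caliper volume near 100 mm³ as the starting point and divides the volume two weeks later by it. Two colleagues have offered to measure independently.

That division worries me. At this site, 100 mm³ on calipers can be almost entirely normal tissue. If cheek bulk differs with age, I might report anatomy as a growth effect. Both colleagues would pinch the same muscle, so their agreement would prove little, even with the cage cards hidden.

I need a denominator that represents tumor. CT lets each mouse's left cheek serve as its reference: automatically align the skull with its reflection, subtract the left tissue from the right, and add up the excess. I will look over every overlay and take ratios only between scans, starting well above the variation I get by repositioning and rescanning. That may mean starting later.

I cannot assume this works for our sarcoma, given how few lines it has been tried on. Blind measurements of tumor-free mice at both ages will show each instrument's floor.

Should CT fall through, the ratio column goes. Age cannot be randomized, so I would count from implantation and compare time to a large, humane threshold, with earlier readings concealed.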